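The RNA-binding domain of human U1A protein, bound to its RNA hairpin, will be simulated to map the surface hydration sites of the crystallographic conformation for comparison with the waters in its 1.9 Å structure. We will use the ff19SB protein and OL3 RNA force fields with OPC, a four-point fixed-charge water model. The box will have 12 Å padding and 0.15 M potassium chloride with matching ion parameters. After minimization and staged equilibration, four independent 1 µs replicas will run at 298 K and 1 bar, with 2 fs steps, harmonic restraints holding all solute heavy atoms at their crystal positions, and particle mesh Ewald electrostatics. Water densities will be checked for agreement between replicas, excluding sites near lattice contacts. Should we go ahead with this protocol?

Restraining every solute heavy atom prevents the protein and RNA from relaxing into their solution conformations. That would undermine a study of binding or flexibility, but the target here is hydration of the crystallographic conformation. Holding the atoms in place keeps the simulated surface matched to the reference, stops motion from smearing the water density and leaves little room for RNA force field errors to distort the loop. Hydrogens remain free, so hydroxyl groups can still reorient towards water.

The crystal has neighbouring molecules, whereas the simulated complex is surrounded by solvent. Neighbours can create or block water sites, but those regions are excluded. Padding of 12 Å leaves at least about 24 Å between periodic copies, and surface ordering of water fades within two or three layers of roughly 3 Å each. The hydration shells therefore should not overlap, and the restrained complex cannot rotate towards its image.

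Temperature and solvent composition may also differ from those of the diffraction experiment. These can change weakly occupied sites, but well-defined first-shell positions are set mainly by nearby donors, acceptors and steric boundaries, which are preserved. A 1.9 Å structure mostly shows those ordered waters, so imperfect agreement at marginal sites is an ordinary limit of the comparison. OPC is well suited to both force fields, and the ion parameters match it.

Finally, crystal density averages over an enormous number of molecules, while the simulation depends on exchange over time. Most surface waters exchange within picoseconds to nanoseconds, giving hundreds to many thousands of visits per site in each microsecond. Fully buried waters could exchange much more slowly in a restrained solute, but they are outside the stated aim. Slow ion rearrangement near the RNA should appear as disagreement among the four replicas, which is already being checked.

None of these concerns is likely to compromise the surface hydration map, and confidence in the design is high. Go ahead with the protocol as planned.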